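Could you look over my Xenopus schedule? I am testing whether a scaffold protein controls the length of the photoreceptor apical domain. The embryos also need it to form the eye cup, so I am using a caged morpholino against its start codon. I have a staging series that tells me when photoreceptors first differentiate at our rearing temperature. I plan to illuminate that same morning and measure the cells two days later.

Most people would illuminate just before differentiation, but that leaves existing scaffold protein working through the event. Release, target binding and protein decay can together take nearly a day. For zebrafish photoreceptor polarity proteins, a 52-hour onset calls for light at about 30 hours, and a ten-hour lead does little.

Move your exposure to roughly 22 hours before onset. That figure is only a guess for frogs, so bracket it and choose the latest time giving a clear defect in a well-layered eye. Stain for the protein at onset before believing a negative.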